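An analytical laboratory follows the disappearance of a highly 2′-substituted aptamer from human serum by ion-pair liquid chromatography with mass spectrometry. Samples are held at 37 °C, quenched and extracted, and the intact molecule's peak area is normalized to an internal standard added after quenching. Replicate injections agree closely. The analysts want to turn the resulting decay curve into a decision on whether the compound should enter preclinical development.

Nuclease activity differs widely among human sera, enough to alter half-lives by more than an order of magnitude. No detector, however precise, removes that variation.

Let a represent a serum's activity and s an aptamer's susceptibility. The intact fraction follows exp(−kt), with k ≈ a × s, so the half-life is approximately 0.693/(a × s). A fixed threshold therefore tests the serum along with the compound.

Now incubate a chemically similar, clinically validated reference, such as pegaptanib's oligonucleotide with matched PEG status and ends, under identical conditions. Activity cancels:

Candidate half-life / reference half-life ≈ s(reference) / s(candidate).

The design follows from this. Cancellation is approximate because sera contain mixtures of nucleases, so determine the ratio separately in at least three sera without heat inactivation. Large a makes decay rapid, so sample from 5 minutes out to 24 hours, with a prequenched zero. Small a leaves both curves flat, so ranking requires a reactive serum.

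Advance a compound whose ratio there reaches one and whose lifetime in ordinary sera suits its purpose. That boundary remains unvalidated, so replicate marginal ratios and verify binding.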